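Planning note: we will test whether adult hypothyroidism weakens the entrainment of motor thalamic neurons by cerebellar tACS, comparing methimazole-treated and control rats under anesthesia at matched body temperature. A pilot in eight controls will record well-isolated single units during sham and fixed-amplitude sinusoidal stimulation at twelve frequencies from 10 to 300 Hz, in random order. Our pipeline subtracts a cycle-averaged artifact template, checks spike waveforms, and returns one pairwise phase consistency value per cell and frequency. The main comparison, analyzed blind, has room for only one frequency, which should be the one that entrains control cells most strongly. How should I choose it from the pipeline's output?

The obvious choice is the frequency with the highest mean pairwise phase consistency (PPC) above sham. That assumes the spikes are detected faithfully, the values are comparable across frequencies, and stronger entrainment always produces higher PPC.

Template subtraction and waveform checks address the main detection risk. PPC has no systematic spike-count bias, sham accounts for background rhythmicity, and random ordering spreads anesthetic drift across frequencies. Picking the best of twelve will exaggerate the pilot effect, but it will not bias an independent main comparison.

The last assumption is weaker, because PPC measures concentration around a single phase. A cell firing precisely at two opposite phases is strongly entrained, yet its PPC is near zero. The cerebellum offers a concrete route to this pattern. Its cortex is folded, so Purkinje cells on opposite walls of a folium are oppositely oriented in the field and can be driven on opposite half-cycles. Their outputs converge through the deep nuclei onto the thalamus, where nonlinear responses can yield two firing peaks per cycle. Because synaptic filtering and rebound firing depend on frequency, this doubling could occur at some frequencies and disappear at others.

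The largest PPC could then identify the most single-peaked response while missing the strongest one. The problem would carry into the main study, where a change in the balance between two peaks could masquerade as weaker entrainment in hypothyroid rats. Whether these cells actually respond this way is unknown, and one PPC value cannot reveal it.

Choosing from the current output alone therefore carries a real risk of selecting the wrong frequency. Export the existing spike phases and inspect each cell's cycle histograms first. If they are single-peaked, take the highest sham-subtracted PPC, averaged within and then across rats. If double peaks appear, rank frequencies in the same way using the sum of PPC on the original and doubled phases, and fix that measure for the blinded comparison.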